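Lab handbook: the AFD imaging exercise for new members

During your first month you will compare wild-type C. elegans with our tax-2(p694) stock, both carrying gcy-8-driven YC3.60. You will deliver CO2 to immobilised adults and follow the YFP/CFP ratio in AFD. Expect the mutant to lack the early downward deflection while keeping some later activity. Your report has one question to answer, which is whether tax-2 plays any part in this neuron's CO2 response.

The two stocks provided are sufficient. We bring in the null, tax-2(ot25), for projects that ask which phases require the gene, because the late rise is enlarged in the promoter mutant and missing from null recordings. Your report asks only whether the gene plays a part. Both alleles impair the response and appear to remove the dip, so their disagreement about the rise cannot alter your verdict.

1. Grow both stocks under the same conditions and pick adults of the same age. This keeps differences in rearing from being mistaken for effects of genotype.

2. Set the illumination and exposure on wild type, then keep them for the mutant. In bench experience p694 has normal sensor brightness, so common settings should suit both.

3. Record a baseline in 21% O2, apply 3% CO2 in 21% O2 for three minutes, and continue recording after removal. Holding oxygen steady ensures that CO2 is the gas being tested.

4. Alternate the strains until you have 10–20 animals of each, spread over several days. Alternation shares any drift in the rig between the groups.

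5. Subtract the background from each channel and form the YFP/CFP ratio. Express each change as (Rf − R0)/R0, so that animals with different starting ratios can be compared.

6. Measure the dip from a baseline 30–10 seconds before onset to a window 10–30 seconds after it. Measure the rise from the last 30 seconds of baseline to the last 30 seconds of the pulse, and the spike from 16–8 seconds before removal to 8–16 seconds after. Separate windows stop downward and upward changes from cancelling.

7. Compare the genotypes with one value per animal for each phase, since frames from one worm are not independent. Describe the remaining activity simply as the response seen in p694, as that is what you measured.

With the dip reduced or lost in the mutant, conclude that tax-2 contributes to the response, and write up the exercise without further crosses.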